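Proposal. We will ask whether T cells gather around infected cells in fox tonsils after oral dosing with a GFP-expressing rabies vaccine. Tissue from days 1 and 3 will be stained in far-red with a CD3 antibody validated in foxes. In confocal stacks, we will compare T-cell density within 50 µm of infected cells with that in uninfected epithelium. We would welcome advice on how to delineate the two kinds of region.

Review. Antibody cross-reactivity is the customary objection in wildlife work, but your CD3 reagent is already validated. The harder matter is that one marker will define both the test regions and, by its absence, the controls. If that marker disappears with time, older positives migrate into the control group, and any real contrast is diluted.

GFP would be the convenient choice, and it has this weakness. In fox tonsils it coincides with viral nucleoprotein (N) on day 1, yet from day 2 foci can include intensely N-positive cells with no visible GFP. Stable N inclusions probably outlive the reporter, although the evidence is sparse and the proportion affected is unknown. T cells surrounding those cells could be credited to uninfected epithelium, so you might underestimate recruitment on day 3.

I recommend defining infected cells by N staining, whether or not they are green. Add anti-N with an Alexa 568 secondary, making sure that the two primaries come from different host species. Establish a cytoplasmic threshold with unvaccinated tonsil and secondary-only slices, and find foci in tiled N overviews with the CD3 channel hidden. Acquire sequential stacks that resolve inclusions, and record GFP as an additional property of each cell. Draw the 50 µm neighbourhoods around all N-positive cells, and take comparison regions only from epithelium outside them.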